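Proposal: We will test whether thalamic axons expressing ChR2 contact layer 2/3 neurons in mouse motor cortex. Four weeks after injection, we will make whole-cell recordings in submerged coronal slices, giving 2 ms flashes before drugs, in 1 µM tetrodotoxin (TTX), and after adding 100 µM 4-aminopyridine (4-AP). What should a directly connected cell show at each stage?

Review: The test rests on an expectation about what a blocker leaves working. Such expectations belong to the preparation in which they were established, and both dose and outcome can change elsewhere. In the living mouse, for instance, direct responses to about 20 mW of light survive 1 mM topical TTX alone, for reasons not established. Indirect ones vanish, so adding 4-AP there brings in a needless convulsant.

For that objection to apply, however, the recipe must have left its original setting. Your cells are in submerged slices, exactly where it is known to work. Expect a synaptic response before drugs, its loss in TTX, and its return, perhaps smaller, in 4-AP. A cell driven only through its neighbours should stay silent at the last stage. Go ahead with both drugs at the stated concentrations.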